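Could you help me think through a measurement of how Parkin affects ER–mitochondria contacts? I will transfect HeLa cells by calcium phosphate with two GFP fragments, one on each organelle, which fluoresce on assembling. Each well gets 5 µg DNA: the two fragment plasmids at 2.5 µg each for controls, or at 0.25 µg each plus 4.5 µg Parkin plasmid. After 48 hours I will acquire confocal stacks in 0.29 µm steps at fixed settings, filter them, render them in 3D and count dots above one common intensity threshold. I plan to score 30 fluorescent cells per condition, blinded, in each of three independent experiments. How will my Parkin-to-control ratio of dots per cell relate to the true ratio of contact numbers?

Comparing the wells, I see equal total DNA, but the Parkin cells receive one tenth as much of each reporter plasmid. If expression roughly follows dose, each fragment is tenfold scarcer. Assembly needs both, so its initial rate could fall roughly a hundredfold. Even if binding runs to completion over 48 hours, I would expect roughly tenfold less GFP.

Could saturation protect the counts? Only if the low dose still filled contact sites or left nearly every dot above threshold. That seems unlikely, because contacts vary in size and small ones will already lie near the detection limit. Choosing fluorescent cells favours those with high uptake, which softens the gap without reliably closing it. Bright control dots might merge, but I doubt that would offset so large a loss of signal.

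I therefore expect the measured ratio to fall below the true ratio, probably substantially. Parkin could appear to reduce contacts while doing nothing, or even while increasing them, and thresholding prevents any simple correction. I would use identical reporter amounts in both arms, for example 1.25 µg of each fragment plus 2.5 µg of either Parkin plasmid or empty vector, and confirm comparable fragment expression before counting.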